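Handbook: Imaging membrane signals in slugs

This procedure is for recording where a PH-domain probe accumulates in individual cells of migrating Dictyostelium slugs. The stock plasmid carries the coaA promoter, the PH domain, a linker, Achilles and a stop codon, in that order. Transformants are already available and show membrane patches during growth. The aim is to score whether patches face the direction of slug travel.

The customary design puts the fluorophore after the probe, which has a weakness when that fluorophore is mNeonGreen. With its C-terminus free, mNeonGreen can fade severely between growth and the slug stage. Our plasmid ends in Achilles, which stays bright in that position, so use the stock without recloning.

1. Excite at 488 nm and collect through a GFP filter, because these ordinary settings work for this yellow protein.
2. Develop one plate of undiluted transformants and inspect whole slugs. Experience with developmental fading varies among labs, and this routine look confirms labeling under our conditions.
3. Look for aggregates and compare the pattern with an independent marker, since brightness alone does not establish correct localization.
4. Mix transformants with an excess of unlabeled cells and develop them, so that each labeled outline can be distinguished from its neighbors.
5. Record movies at fixed settings and subtract background, which keeps slugs comparable.
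6. Score each patch's angle relative to its own slug's heading, because slugs on one plate may travel in different directions.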